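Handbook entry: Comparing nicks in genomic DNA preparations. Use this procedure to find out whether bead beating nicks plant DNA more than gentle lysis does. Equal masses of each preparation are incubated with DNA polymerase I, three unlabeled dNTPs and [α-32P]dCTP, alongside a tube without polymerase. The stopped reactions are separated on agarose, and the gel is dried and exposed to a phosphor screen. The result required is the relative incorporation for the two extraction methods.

1. Load the stopped reactions directly. P30 column cleanup matters when fluorescent dUTP stocks contribute fluorescent impurities that comigrate with DNA. This assay detects radioactivity and contains no dye-dUTP, so that source of error is absent.
2. Run the free nucleotide well clear of the genomic band, so that it is not counted as incorporation.
3. Subtract the no-polymerase signal and divide by DNA mass to correct for ordinary background and loading.
4. Report the ratio between preparations, because each nick can take up several labels.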